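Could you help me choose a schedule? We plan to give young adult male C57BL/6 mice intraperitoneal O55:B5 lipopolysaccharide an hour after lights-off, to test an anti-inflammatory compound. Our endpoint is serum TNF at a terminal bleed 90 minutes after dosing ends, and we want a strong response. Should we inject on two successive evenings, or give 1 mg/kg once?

You need a large response from a harmful stimulus, which becomes awkward if the response only appears near the lethal dose. That can happen with blood-brain barrier leak in these mice: one evening injection may admit little fluorescein at 3 mg/kg, yet kill animals at 5 mg/kg. People studying leak can instead give 2 mg/kg on two consecutive evenings and measure a day later, checking it locally because laboratories' results are mixed.

Your endpoint, though, is early circulating TNF. It rises steeply after a single dose far below the lethal range, and peaks at about your sampling time. An injection the previous evening would induce endotoxin tolerance and blunt the very response you want. Give 1 mg/kg once, include vehicle controls, and bleed at 90 minutes.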